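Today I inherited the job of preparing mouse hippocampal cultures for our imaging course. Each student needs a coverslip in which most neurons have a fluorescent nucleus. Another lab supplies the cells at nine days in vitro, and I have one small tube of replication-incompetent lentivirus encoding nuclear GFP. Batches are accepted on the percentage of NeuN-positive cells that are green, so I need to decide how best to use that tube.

These cells will arrive having already laid down hyaluronan, which seems to act as a sieve against lentivirus. If I rely on the tube alone, perfectly transducible neurons may stay dark.

I'll dissolve hyaluronidase that morning, add it at the same time as the virus, and hold off feeding for a full 48 hours. A final 10–30 U/mL should improve labelling without evident toxicity. That expectation comes from rat cortex, though, so I'll first try 0, 10 and 30 U/mL on a few mouse coverslips, counting green neurons and dead cells.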